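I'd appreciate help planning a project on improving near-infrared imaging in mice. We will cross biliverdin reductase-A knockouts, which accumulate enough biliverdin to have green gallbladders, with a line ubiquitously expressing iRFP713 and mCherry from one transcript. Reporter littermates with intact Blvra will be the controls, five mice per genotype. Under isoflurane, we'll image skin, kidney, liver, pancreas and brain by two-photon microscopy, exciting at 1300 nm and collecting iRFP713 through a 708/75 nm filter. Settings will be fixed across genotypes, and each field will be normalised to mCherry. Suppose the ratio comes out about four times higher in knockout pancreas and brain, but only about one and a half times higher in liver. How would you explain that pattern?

I start from the fact that iRFP713 fluoresces only once it has bound biliverdin, whereas mCherry makes its own chromophore. As they share a transcript, their ratio should mainly track how much iRFP713 is loaded, together with any stabilisation that loading brings. Removing Blvra blocks the conversion of biliverdin to bilirubin, leaving more available to bind.

Could the accumulated biliverdin itself supply the extra signal? Free biliverdin is flexible and loses almost all its excitation as heat, making it roughly hundreds of times less fluorescent than when held in iRFP713. To produce a fourfold rise, it would have to emit three times as much as the control reporter. That is implausible in pancreas and brain expressing the protein well, and a green gallbladder only shows absorption by concentrated bile. I'd also expect such background to be most evident in liver, where your gain is smallest. A reporter-negative knockout would confirm this easily.

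I also wonder about the denominator. mCherry is poorly excited at 1300 nm, so I'd acquire it at roughly 1100 nm, at matched depths. Tissues attenuate the two colours differently, but that largely cancels when comparing genotypes within an organ. Biliverdin would have to absorb most of the mCherry emission to fake the result, which is unlikely over such short paths.

My explanation is therefore that the tissues start at different levels of chromophore occupancy. Liver has high haem turnover and a good biliverdin supply, so much of its iRFP713 is already loaded in controls, and it can also export the excess into bile. Pancreas and brain are short of biliverdin and have much more empty protein to fill. If knockout loading approached saturation, control occupancy would be roughly two-thirds in liver and a quarter in pancreas and brain. Adding excess biliverdin to fresh lysates should accordingly brighten control pancreas and brain most and narrow the genotype gap.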